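An hour after capsaicin, a rat's gut vessels can still relax normally to acetylcholine. Yet the treatment, meant to silence sensory nerves, has also suppressed nitric oxide from the vessel lining, a loss hidden by other dilators. Nerves can then be credited with nitric oxide's work. A reassuring control may miss a treatment's second effect.

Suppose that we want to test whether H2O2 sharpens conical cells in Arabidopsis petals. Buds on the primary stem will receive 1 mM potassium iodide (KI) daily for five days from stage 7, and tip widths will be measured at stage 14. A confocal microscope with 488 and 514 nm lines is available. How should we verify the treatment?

A peroxide stain alone would reassure much as acetylcholine does. KI corresponds to capsaicin, H2O2 to the nerves, and superoxide, peroxide's precursor, to the overlooked nitric oxide. Any widening due to superoxide would be charged to peroxide loss.

Here, though, the second signal can go up: repeated KI can increase superoxide staining in mature petals. The mechanism is unknown and the evidence across labs is mixed, so verify both species. Prepare mock, KI and 5 mM n-propyl gallate groups, the last as a low-superoxide control. Divide sibling petals between 40 µM dihydroethidium for superoxide and 10 µM CM-H2DCFDA for H2O2, for 30 minutes each. Subtract background and divide by mock. After KI, look for a ratio above one with dihydroethidium and below one with CM-H2DCFDA. Given that pattern, describe the widening as accompanying both changes.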